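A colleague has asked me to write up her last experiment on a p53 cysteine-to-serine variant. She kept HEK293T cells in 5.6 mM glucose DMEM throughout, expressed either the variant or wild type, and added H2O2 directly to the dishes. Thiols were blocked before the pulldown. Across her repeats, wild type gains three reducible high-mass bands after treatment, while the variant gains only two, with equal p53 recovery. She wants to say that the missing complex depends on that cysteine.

Could the culture conditions explain the absent band? I would worry about that with cells grown in high glucose, where peroxide-induced p53 complexes can all but vanish, and I would then repeat both growth and treatment in low glucose. Her cells were at 5.6 mM the whole time, though, and the wild-type bands confirm that complexes accumulate.

I can read the blot as it stands, with no new cultures. I will write that this complex requires that cysteine under her conditions, and put the glucose concentration in the legend.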